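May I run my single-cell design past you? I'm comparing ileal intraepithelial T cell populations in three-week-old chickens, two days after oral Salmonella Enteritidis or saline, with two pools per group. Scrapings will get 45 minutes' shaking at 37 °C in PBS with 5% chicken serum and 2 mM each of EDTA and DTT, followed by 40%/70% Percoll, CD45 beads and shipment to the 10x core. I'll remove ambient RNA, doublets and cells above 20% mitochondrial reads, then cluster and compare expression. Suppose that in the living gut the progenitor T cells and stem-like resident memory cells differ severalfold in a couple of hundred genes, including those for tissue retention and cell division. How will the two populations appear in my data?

The step I'd think about most is the 45 minutes at 37 °C, when living cells can induce FOS, JUN and heat-shock genes. Could that shared response make the two populations look alike? They pass through the same tube, so much of the response should be common to both, although I wouldn't assume it cancels exactly, since memory cells may respond more briskly than progenitors. A few retention-related genes, such as CD69-like activation genes, RGS1 and KLF2, can also shift with handling. But merging the populations would require the response to swamp or erase severalfold differences across a couple of hundred genes. A fairly short, enzyme-free release is much more likely to add a limited stress signature while leaving most of those differences intact. Shipping should add little if it is cold and prompt.

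I'd also ask whether the two populations are recovered equally. Large dividing cells may band differently in Percoll, firmly retained cells may be released less readily, and inflamed tissue may shed cells differently from saline-treated tissue. Those biases needn't cancel in comparisons of abundance. However, a 40%/70% interface collects a broad range of lymphocytes, both populations carry CD45, and a 20% mitochondrial cutoff is fairly permissive, so losing either population altogether is unlikely.

I expect two distinguishable clusters, probably close together because they share T cell and stemness genes, and perhaps joined by intermediate cells if one develops into the other. Provided both are reasonably represented, many of the true differences should be recovered, most likely with retention genes higher in the resident memory cells and division genes higher in the progenitors. Weakly expressed genes will be missed more often, and both clusters may carry some stress transcripts. I'd keep the design, avoid regressing out cell cycle because it is part of the real distinction, and treat the cluster proportions as approximate.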